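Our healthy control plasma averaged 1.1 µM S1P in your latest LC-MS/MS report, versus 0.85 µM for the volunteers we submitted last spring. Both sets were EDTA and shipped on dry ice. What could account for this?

My best bet is a difference in handling before freezing, although both averages are plausible for healthy plasma. In order of likelihood, I'd consider these causes:

- Blood may have waited longer or warmer before spinning, letting red cells release S1P. Chill tubes and spin within 30 minutes.
- A gentler spin, disturbed buffy coat or haemolysis may have added cellular S1P. Double-spin before freezing and exclude pink samples.
- Our calibration may have shifted between runs, which shared QCs would reveal.
- The donors may simply differ, especially if the groups are small.

The quickest check is for us to run five to ten aliquots from each set together. If the gap disappears, we should investigate our calibration and bridge the batches. If it persists, compare processing records, then haematocrit and HDL, before pooling the sets.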